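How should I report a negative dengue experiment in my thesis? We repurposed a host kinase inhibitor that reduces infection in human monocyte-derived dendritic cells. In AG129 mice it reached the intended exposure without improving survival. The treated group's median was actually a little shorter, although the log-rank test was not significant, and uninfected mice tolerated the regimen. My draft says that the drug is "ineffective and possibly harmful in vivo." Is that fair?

Neither claim follows yet. A slightly shorter median with a nonsignificant test does not demonstrate harm. The larger problem is "ineffective." Your dendritic cells have interferon receptors, whereas AG129 mice lack those for both types I and II. Your inhibitor could need them, even if its kinase has no known connection to interferon.

You can check without another survival experiment. Differentiate macrophages from AG129 and wild-type marrow, then compare inhibitor with vehicle in matched infections at concentrations that preserve viability. Run RT-qPCR and plaque assays, and make sure wild-type titers sit well above the detection limit. Work out log10(vehicle titer / treated titer) within each strain, then test the strain-by-treatment interaction.

If the drug works in both, your negative conclusion is more defensible. If it works in neither, its activity may depend on cell type. If it works only in wild-type cells, write that efficacy remains unresolved in vivo.

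This explanation has little direct evidence behind it, and AG129 and C57BL/6 mice differ in background too. Block the receptors in wild-type cells before claiming interferon dependence.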